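An artificial blood meal is meant to show what feeding does to a mosquito. Its plasma is often heated beforehand, which disables some components, possibly the immune proteins called complement. The mosquitoes still feed, but a normal rise in transcripts from their resident bacterium, Wolbachia, can go missing.

Now consider microsporidian spores, kept in a freezer for testing which worms they infect. Storage probably weakens them, whether through cold or age. They can still infect the standard host while failing in a barely susceptible species, which is then listed as resistant.

Each time, conventional handling preserves enough to reassure us and loses the most sensitive response.

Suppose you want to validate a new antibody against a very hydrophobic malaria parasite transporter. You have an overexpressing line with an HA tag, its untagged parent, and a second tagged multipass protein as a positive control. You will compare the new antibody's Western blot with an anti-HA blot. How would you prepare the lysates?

You must pick an incubation temperature, and whatever cannot withstand it will seem never to have been there. Most of you would avoid boiling and choose 37°C. That step corresponds to heating the plasma, your control to the standard worm, and your target to the response that gets missed. With no band, you might abandon a good antibody or a good line.

The analogies cannot tell us how warm is too warm. It is a particular fact, thinly documented, that even 37°C in Laemmli buffer can render a very hydrophobic protein invisible while other multipass proteins survive. It probably aggregates.

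So put a room-temperature aliquot on your very first gel. Digest the washed pellets with DNase I, add an equal volume of unwarmed 2× Laemmli buffer, and split them between room temperature and 37°C for about 45 minutes. Probe both with each antibody, and take a long exposure before judging either the antibody or the line.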